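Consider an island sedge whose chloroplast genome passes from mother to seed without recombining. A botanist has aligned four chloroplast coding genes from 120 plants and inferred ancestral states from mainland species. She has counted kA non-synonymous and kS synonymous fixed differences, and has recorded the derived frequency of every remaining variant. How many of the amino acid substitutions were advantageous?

Neutral synonymous changes supply a clock. If r non-adaptive replacements fix per synonymous fixation, then kA = a + r × kS, giving a = kA − r × kS adaptive ones.

Estimate r from polymorphisms as non-synonymous/(synonymous + 1). Because linked sweeps carry weakly deleterious alleles through high frequency to fixation, r must include them. Stopping at 75% tends to shrink r and inflate a.

Hence, when sweeps accompany a ratio falling clearly from rare to intermediate variants, use all unfixed frequencies from 15%. When lingering beneficial competitors dominate, they inflate r, so use 15–75%. Dominant background selection can depress both estimates.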